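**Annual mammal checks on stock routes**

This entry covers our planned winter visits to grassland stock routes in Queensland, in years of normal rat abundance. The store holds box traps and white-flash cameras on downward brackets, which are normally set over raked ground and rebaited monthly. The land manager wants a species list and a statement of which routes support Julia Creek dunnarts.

The named dunnart is what changes this job. Such cameras can confirm it at just a tenth or so of the nightly box-trap rate, even while recording more species overall.

1. Compile the species list from cameras, because they excel at that.
2. Alternate both devices in brief blocks on an occupied grid, with matching bait age. The gap is known from a single park and labs report differing outcomes, so we need our own figures.
3. Calculate p as independent dunnart records per working device-night. Include and then exclude doubtful photographs, since they can shrink the gap to about twofold.
4. Plan ln(0.05)/ln(1 − p) nights for a 95% chance of detection, and recalculate at the count's lower Poisson limit, because small counts are imprecise.
5. Box-trap the routes unless step 2 favours cameras. One workable layout is 100 traps, 50 m apart, for seven nights, rebaited about every four days.
6. Report each blank with P = 1 − (1 − p)^n for its n nights. A whole session can miss residents, so schedule another for that route.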